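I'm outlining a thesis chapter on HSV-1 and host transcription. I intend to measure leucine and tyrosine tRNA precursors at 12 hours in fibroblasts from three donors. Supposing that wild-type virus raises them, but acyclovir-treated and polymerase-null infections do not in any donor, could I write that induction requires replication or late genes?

Consider how much your two lines of evidence overlap. A bias built into something they both use will appear in both, however often you repeat them. A thinly sampled sequence alignment, for example, can put a mutation on the wrong evolutionary branch, and reconstructing the ancestor again from that alignment preserves the mistake.

Your equivalent of the alignment is an idle polymerase. In every donor, it means fewer templates and much less viral RNA overall. You would be attributing to replication or late genes what might reflect low expression generally.

So no, write only that polymerase blockade prevents induction. The response can occur without replication: ICP4-deficient virus induces tRNA while amplifying no DNA, possibly thanks to its plentiful immediate-early RNA, though that explanation rests on correlation. Add this mutant, with genome qPCR and a second tRNA assay. Then compare spike-in-normalized viral RNA across all conditions, including acyclovir, since blotting a few viral proteins cannot establish equal expression.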